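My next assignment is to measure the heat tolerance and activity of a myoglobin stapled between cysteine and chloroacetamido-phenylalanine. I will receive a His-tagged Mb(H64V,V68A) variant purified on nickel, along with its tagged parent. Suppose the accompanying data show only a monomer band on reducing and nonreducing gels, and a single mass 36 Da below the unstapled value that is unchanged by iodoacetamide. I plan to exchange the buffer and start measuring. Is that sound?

I'd worry about this purification route if the sample held linked chains, or open chains still able to link. Stapled myoglobins can form dimers and oligomers when tagged and nickel-purified, and then a second route is needed before blaming the site. Linking requires an unreacted electrophile and a free cysteine.

This batch is already monomeric and fully stapled. The 36 Da loss shows that the chloroacetamide has reacted, and the absence of a 57 Da gain with iodoacetamide agrees that no cysteine remains open. The spectrum alone couldn't exclude dimer, but the gels cover that. I therefore have no reason to reclone or run ion exchange. An overnight alkaline incubation would have nothing left to close, either.

That leaves the ordinary work. First, I'll exchange both proteins into 50 mM potassium phosphate, pH 7.0. I want the imidazole gone because it can bind the heme iron and affect my measurements. Nickel purification is fine for the parent, and having the same tag on both keeps the comparison fair.

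Second, I'll record absorbance spectra to check heme loading and bring the samples to matching concentrations.

Third, I'll collect replicate melting curves with the same heating rate for both. If unfolding is irreversible, I'll report the midpoints as apparent melting temperatures.

Fourth, I'll assay activity under identical conditions, including a blank without protein, and repeat the assay after a fixed heat treatment to see how much each retains.

Finally, I'll compare those values with what the project needs. Because the staple is complete and the protein is monomeric, inadequate stability or activity would be a real fault of the design and grounds to reject it. The plan is sound, and I'll use the batch as supplied.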